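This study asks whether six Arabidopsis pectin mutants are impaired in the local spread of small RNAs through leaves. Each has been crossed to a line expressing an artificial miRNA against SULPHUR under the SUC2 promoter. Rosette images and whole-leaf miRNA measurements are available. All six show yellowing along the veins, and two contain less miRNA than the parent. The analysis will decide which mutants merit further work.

No mutant will be excluded for retaining halos, since phloem delivery and primary plasmodesmata can sustain them despite defective local spread.

1. We will cross each mutant to an epidermal ATML1 reporter, where bleaching requires passage through secondary plasmodesmata.
2. The primary outcome will be chlorotic area divided by rosette area. Partial regreening relative to the parent will qualify, ideally with epidermal target mRNA unchanged.
3. Because low abundance does not exclude poor movement, we will calculate mesophyll/epidermis miRNA ratios before dropping any line, and retain those below the parent's.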